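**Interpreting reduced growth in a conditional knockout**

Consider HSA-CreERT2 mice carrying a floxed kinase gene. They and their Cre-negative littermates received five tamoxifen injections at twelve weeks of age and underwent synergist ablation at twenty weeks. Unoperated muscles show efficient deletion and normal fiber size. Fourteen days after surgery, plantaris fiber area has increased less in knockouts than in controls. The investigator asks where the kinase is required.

Most readers would assign the requirement to existing fibers, and here that is sound. This driver becomes suspect when tamoxifen overlaps with satellite cell activation, because differentiating progeny express HSA and may also recombine. These mice received their only course about eight weeks before surgery, so the drug had cleared while satellite cells were still quiescent.

Compare fiber areas as usual and report that existing fibers need the kinase for full growth. Findings on this driver's specificity vary among laboratories, so include the routine recombination check on sorted myogenic cells when validating the line.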